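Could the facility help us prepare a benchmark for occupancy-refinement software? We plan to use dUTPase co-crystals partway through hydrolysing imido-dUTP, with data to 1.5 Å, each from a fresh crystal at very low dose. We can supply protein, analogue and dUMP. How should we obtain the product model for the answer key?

Radiation damage is the obvious concern, but your low doses should keep it small. More consequential is that every fit will inherit one prescribed component, and fitted numbers shift to cover a mistaken prescription. Geneticists who force two population expansions into a one-expansion model get misleading dates, yet still pass the fit test.

Here the prescription is the phosphate pose. Soaked dUMP can relax, whereas product generated in place can hold its inverted pose without ordered metal or leaving group. A soaked key could therefore leave an oxygen unexplained and penalize correct software.

Please send extra analogue co-crystals, since these, fully reacted, should provide the reference. We'll age them without replenishment, sampling past four days, until omit maps lose the β- and γ-phosphates. Because the evidence covers just one enzyme, we'll compare a soak too. We'll then build the product from density and confirm it in several aged crystals.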